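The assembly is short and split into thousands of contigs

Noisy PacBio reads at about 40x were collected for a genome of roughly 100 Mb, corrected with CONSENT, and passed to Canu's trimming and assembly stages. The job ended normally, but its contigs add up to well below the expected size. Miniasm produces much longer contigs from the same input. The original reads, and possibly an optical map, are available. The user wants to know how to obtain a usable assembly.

Rerun Canu from the raw reads, with its own correction enabled, before tuning anything. Replacing that stage with CONSENT can lower NGA50 roughly ten- to thirtyfold and lose a third of the assembly. Success in miniasm does not show that reads suit Canu. Residual errors may fail Canu's stricter filters, but both that explanation and relaxing the filters are untested.

Next, choose a pipeline.

1. Assemble the raw reads with miniasm and polish, since unpolished contigs retain read errors. Compare this with correcting first, which can fragment miniasm assemblies too.
2. Evaluate every pipeline on your real reads. Small genomes can hide the failure, simulations can flatter Canu, and miniasm may beat even full Canu.
3. Measure base accuracy and, given a reference, NGA50 and misassemblies. Compare total length and length in contigs over 50 kb with genome size. Both should come close to it.

If you have a genome-wide optical map, you can improve the miniasm assembly of corrected reads.

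1. Digest the contigs computationally and align them to the map, retaining even low-scoring placements. Single reads have too few cut sites to place reliably.
2. Number the map fragments in order, separately for each chromosome.
3. Label each read with the fragments covered by its best contig alignment. Leave it unlabeled if that contig is unplaced.
4. Renumber within chromosomes to remove gaps from unused labels.
5. Reassemble with Kermit, which discards overlaps between reads without shared or adjacent labels. Turn off label propagation, which can lose sequence.

Expect a modest NGA50 gain, perhaps a tenth. Support comes from error-free simulated maps and narrowly tuned settings, so check against your unguided assembly. Evidence for the Canu failure is also limited, covering one corrector and little real data, and does not extend to HiFi or Nanopore reads.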